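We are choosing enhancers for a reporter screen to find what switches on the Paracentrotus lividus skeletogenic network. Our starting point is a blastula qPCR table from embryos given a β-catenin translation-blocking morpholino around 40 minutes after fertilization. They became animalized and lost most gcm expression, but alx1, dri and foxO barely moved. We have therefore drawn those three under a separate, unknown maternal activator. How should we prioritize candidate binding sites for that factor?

Retest that branch of the network before building reporters, because your table does not justify a β-catenin-independent activator. In P. lividus, the protein translated in the first 20 minutes or so can bring skeletogenic transcripts to roughly control levels. A morpholino delivered afterward leaves that protein working, yet still animalizes the embryo.

Split one female's eggs into three groups. Inject the first before fertilization, which is the essential change. Inject the second at your original time, and leave the third uninjected. Measure alx1, dri, foxO, gcm and foxA at about 10 and 15 hours to distinguish activation from maintenance. Both injected groups should show more than a twofold drop in gcm and foxA.

Place any gene lost only in the first group downstream of β-catenin, noting that brief production suffices. Expect all three of your candidates to belong there. This does not establish direct binding, which remains a useful question for your enhancer work.

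The 20-minute figure rests on light-activated morpholinos and little replication, so your second group also checks that it holds for direct injection.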